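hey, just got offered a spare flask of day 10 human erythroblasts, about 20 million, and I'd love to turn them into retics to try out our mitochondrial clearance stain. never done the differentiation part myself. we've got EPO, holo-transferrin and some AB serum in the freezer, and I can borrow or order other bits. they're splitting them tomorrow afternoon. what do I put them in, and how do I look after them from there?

Put them in human plasma-like medium (HPLM) with 2% AB serum, 3 U/mL EPO and 500 µg/mL holo-transferrin. It tends to give more retics by day 8 than IMDM, so try to borrow some today. Otherwise, IMDM will give plenty for your stain: use the same EPO and transferrin with 5% AB serum and 10 µg/mL insulin, plus glutamine if needed.

Spin at 300 g for 5 minutes and wash twice to remove any SCF and dexamethasone, which delay maturation. Seed at 1 million/mL in a T75 at 37°C and 5% CO2. Refresh the medium on days 3 and 6. Count every two days, diluting to keep them below about 2 million/mL initially.

The pellet should redden, with retics appearing around days 4 to 6 and ready to harvest around day 8, or up to day 11 in IMDM. Ask what they've been growing in, since dexamethasone cultures may lag.

Stain from day 4 onward to catch mitochondria disappearing, adding Hoechst to distinguish retics from nucleated cells.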